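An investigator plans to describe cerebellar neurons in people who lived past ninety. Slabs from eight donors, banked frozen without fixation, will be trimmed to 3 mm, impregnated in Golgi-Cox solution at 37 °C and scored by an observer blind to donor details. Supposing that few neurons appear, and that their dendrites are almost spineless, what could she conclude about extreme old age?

The inference would rest on an absence, recorded after biologically active material had been kept warm. Under those conditions, something scarce at the end may have been plentiful at the start. An enzyme assayed in yeast membranes, for example, can seem to reject its preferred fatty acid, simply because other enzymes in the membranes destroy that product as it forms.

In the slabs, the destructive enzymes are the brain's own, and they probably act before the stain has penetrated. Both neuron and spine counts will be too low, and blind scoring cannot restore them. She could conclude nothing about age, because the method alone can produce this picture.

Unfixed, previously frozen human brain undergoes autolysis during warm impregnation. Even room temperature reveals only about a quarter as many neurons as ice water, and 37 °C leaves hardly any spines. She should immerse barely thawed slabs in chilled solution and hold them in a dark ice-water bath for 30 days, with cold changes on days 1, 8, 15, 22 and 28. Younger donors' tissue should be treated identically for comparison. Dendrites will be visible over somewhat shorter distances, but many more neurons and spines will be there to score.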